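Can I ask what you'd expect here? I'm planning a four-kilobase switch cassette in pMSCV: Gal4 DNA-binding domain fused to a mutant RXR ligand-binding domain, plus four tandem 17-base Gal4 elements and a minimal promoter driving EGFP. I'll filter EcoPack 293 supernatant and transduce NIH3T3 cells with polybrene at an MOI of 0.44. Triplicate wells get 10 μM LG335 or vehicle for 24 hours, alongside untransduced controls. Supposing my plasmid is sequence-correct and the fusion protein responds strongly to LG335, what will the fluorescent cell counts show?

My first question is whether the cells will receive the same cassette that was sequenced. Reverse transcriptase can jump between direct repeats, and four tandem Gal4 elements give it that opportunity. However, the array is only about 70 bases long, and there is just one round of reverse transcription. I would expect a minority of proviruses to lose repeats, and those retaining two or three sites should generally still respond. To erase induction, most copies would need disabling changes. Nothing described points to that, and a four-kilobase insert fits comfortably within the vector's packaging capacity.

I also wonder about background, because the MSCV long terminal repeat or neighbouring genomic enhancers could stimulate the minimal promoter. That could make some vehicle-treated cells dimly fluorescent. To hide the switch in a count, though, it would have to push most transduced cells over the gate without ligand. Some leak is likely, but a strongly responsive activator on multiple Gal4 sites should rise well above it.

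Then I work out the ceiling. Ecotropic virus infects dividing mouse NIH3T3 cells well. If 0.44 represents infectious units per cell, Poisson statistics give 1 − exp(−0.44), or about 36%, transduced, mostly with a single copy. Assuming the usual couple of days for integration and expression before dosing, 24 hours is enough for EGFP to accumulate and mature.

I therefore expect clearly more fluorescent cells with LG335 than with vehicle, at roughly 20 to 35% of the population, allowing for some weak integration sites and defective copies. Vehicle wells should show a much smaller, dimmer positive population, and untransduced controls should show essentially none. The roughly two-thirds that stay dark will mainly be cells that never received the vector, and the increase can reasonably be read as the designed switch working.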